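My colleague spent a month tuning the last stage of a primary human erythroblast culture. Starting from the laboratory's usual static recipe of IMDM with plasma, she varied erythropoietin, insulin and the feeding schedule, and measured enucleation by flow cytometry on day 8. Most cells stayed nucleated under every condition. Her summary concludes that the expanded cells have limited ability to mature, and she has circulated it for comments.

The conclusion goes beyond the work, because every condition used the same base. IMDM does not reproduce the salt and nutrient composition of blood, and it can itself impede terminal differentiation, even alongside 10% plasma. Her figures may understate attainable day 8 enucleation by about a factor of two. Substituting human plasma-like medium (HPLM) tends to improve both that fraction and the cell count.

I recommend one further experiment, particularly as the benefit still needs independent confirmation. She should take erythroblasts from a minimum of three donors and plate matched IMDM and HPLM cultures. Both should contain 2% human serum for cholesterol, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, which together meet the cells' supplement needs in HPLM. After feeds on days 3 and 6, she should compare day 8 output as viable cells multiplied by the proportion enucleated, divided by starting cells.

Poor results in both arms would give her better grounds to investigate the cells. Meanwhile, the summary should tie its rates to IMDM at day 8 and acknowledge that this medium probably lowered them.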